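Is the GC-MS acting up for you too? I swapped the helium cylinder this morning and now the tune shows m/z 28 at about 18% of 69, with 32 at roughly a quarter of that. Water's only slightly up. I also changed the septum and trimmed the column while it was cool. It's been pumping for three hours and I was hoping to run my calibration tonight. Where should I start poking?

That 4:1 ratio says air, and with little water I'd suspect a small leak or air left from the cylinder swap. Start with the inlet column nut and septum nut, plus the transfer line nut if you touched it. Snug them gently.

Check the cylinder connection with an electronic leak detector, then purge at 100 to 200 mL/min split flow for 15 minutes with gas saver off. If 28 falls and stays down, it was trapped air.

Otherwise, puff duster gas at each joint, including the vent valve and side plate, while watching its main ion (51 for difluoroethane, 83 for tetrafluoroethane). Remake whichever responds. If none does, try another cylinder.

Keep the oven cool meanwhile. Tonight is realistic once 28 is steady below 10%, preferably 5%, and the tune passes.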